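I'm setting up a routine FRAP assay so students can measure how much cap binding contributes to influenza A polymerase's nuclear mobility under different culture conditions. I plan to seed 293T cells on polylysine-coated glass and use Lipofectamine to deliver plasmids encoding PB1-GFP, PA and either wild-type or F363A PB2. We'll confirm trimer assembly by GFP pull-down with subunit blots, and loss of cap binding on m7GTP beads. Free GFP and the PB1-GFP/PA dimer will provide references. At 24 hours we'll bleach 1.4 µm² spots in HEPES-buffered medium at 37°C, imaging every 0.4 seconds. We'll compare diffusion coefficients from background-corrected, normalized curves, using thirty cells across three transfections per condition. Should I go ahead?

The comparison assigns any mobility difference between wild-type and F363A polymerase to cap binding, so both the measurement and the specificity of the mutation matter. Imaging every 0.4 seconds will undersample free GFP, which refills so small a spot in very roughly tens of milliseconds. That is tolerable for a qualitative fast reference, and polymerase slowed by nuclear interactions should be easier to resolve. Failed assembly could mimic release from binding sites, but the pull-down and dimer reference address this. The absence of viral RNA and nucleoprotein simply limits the conclusion to free trimer.

The harder question is whether F363A removes only cap binding. Phenylalanine 363 belongs to the aromatic cluster that shapes the cap pocket, and replacing it with alanine removes substantial hydrophobic packing. This could disturb the surrounding domain or the trimer's conformation, altering its association with RNA polymerase II and other nuclear partners. Those contacts could themselves account for much of the slow movement.

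Neither biochemical check excludes this possibility. PB2 attaches to PB1 largely through its N-terminal region, so a trimer with a distorted cap-binding domain could still assemble. Loss of m7GTP binding is expected whether the defect is local or extensive. The mutant could thus pass both checks and recover faster for another reason, and students would carry that misattribution into every culture condition.

The assay should go ahead with one precaution: before making it routine, compare F363A with an independent cap-binding mutant, such as E361A, which removes a direct contact with the guanine base, using the same assembly, bead and FRAP tests. If both lose cap binding and shift mobility equally, attributing the shift to cap binding is reasonable. If only F363A moves faster, it probably has an additional defect, and the other mutant should replace it. Such a defect is plausible rather than certain, but the present controls would very likely miss it.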